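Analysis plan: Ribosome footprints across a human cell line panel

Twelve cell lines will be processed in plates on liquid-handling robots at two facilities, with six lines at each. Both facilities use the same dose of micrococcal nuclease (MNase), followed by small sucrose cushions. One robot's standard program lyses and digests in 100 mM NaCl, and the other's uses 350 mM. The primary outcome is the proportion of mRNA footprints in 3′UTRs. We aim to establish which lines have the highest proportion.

Both facilities will adopt one digestion buffer, including its salt, before processing the panel. A shared enzyme dose is insufficient. Footprints in 3′UTRs persist in high salt yet are unusually easy to digest away, so the 350 mM program is expected to yield a higher proportion. Treating that program as the cleaner one would turn a preparation difference into an apparent cell line difference.

To retain the signal, we will begin with mild MNase in 350 mM KCl, 5 mM magnesium and 5 mM calcium. Detergent, lysate input, time and temperature will be fixed.

Support for the salt effect is limited and varies among laboratories. A pilot will therefore measure it by titrating MNase on one divided lysate at both salt concentrations. Digestion will be assessed from gradient profiles, fragment lengths and the 18S rRNA read fraction. A difference that vanishes at matched digestion will be provisionally attributed to enzyme activity.

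We will report 3′UTR reads divided by all mRNA reads, with a common reference lysate on every plate. This outcome will not be interpreted as translation.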